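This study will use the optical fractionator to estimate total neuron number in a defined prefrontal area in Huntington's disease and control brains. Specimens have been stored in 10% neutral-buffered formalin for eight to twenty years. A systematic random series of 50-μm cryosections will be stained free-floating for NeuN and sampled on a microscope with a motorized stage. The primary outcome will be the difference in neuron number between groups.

Unbiased sampling cannot recover cells that fail to stain. We will therefore begin with mouse monoclonal Abcam ab104224, which labels numerous neurons even after twenty years of storage. Rabbit monoclonal ab177487, despite strong labelling at one year, would leave nearly empty counting frames throughout our range.

Sections will undergo 20 minutes of retrieval in tubes immersed in boiling water (10 mM sodium citrate, 0.05% Tween 20, pH 6.0) before cooling on ice. An 18-hour room-temperature incubation at 1:5,000 will precede biotinylated anti-mouse IgG, avidin-biotin complex and a 10-minute glucose oxidase-nickel-DAB reaction.

As reports from different laboratories are mixed, consecutive sections from the earliest accessions will first receive each antibody, with short-fixation and primary-omission controls. Failure of both confined to old specimens will prompt a revised antibody or retrieval protocol.

Passing this screen does not rule out partial fading, and Nissl counts cannot correct for it because that stain also diminishes. We will therefore estimate the disease effect from case-control pairs matched on storage time.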